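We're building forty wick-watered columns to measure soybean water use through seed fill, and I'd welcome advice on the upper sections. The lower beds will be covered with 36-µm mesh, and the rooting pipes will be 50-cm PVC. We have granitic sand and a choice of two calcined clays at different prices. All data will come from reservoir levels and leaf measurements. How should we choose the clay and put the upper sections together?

Since all your data come from outside the pipe, you may be tempted to treat its interior as plumbing. But whatever surrounds a living thing is part of its growing conditions. Choices made on cost, flow or ease of dismantling can alter the organism, and tests of the plumbing won't detect it.

Two such choices face you. One is whether to bother with a sleeve, which looks useful only for extracting roots. Without one, soybean in these columns is stunted and shallow-rooted, though the reason hasn't been found. Your reservoirs would faithfully record the water use of undersized plants, probably below that of healthy ones. The other is the clay. One product can support a healthy crop while another, despite wicking well, causes necrotic spots and often kills plants early, which could cost you the seed-fill data altogether.

Line all forty pipes, and any borders, with polyethylene tubing. Keep the lower end open so the mix contacts the mesh, then fill with 60% sand and 40% clay by volume, tapping as you go. Set the water table 2 cm below the mesh, saturate from above, and allow about four days to drain. Build just a few this way with each clay first, and grow soybean in them to maturity. Buy in bulk only a product that both wicks and keeps the plants healthy throughout.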